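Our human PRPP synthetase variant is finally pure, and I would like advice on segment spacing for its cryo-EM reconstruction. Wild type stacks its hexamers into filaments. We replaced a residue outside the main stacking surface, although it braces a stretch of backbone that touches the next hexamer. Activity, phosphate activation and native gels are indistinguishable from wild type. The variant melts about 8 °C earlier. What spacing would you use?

Bracing that backbone makes your residue part of the interface, and the earlier melting adds to the concern. Free hexamers could dominate your grids and escape a tracer. They can still catalyze, and normal gels cannot certify long filaments.

Postpone choosing a spacing. Pick hexamer-sized blobs in boxes 1.5–2 times the hexamer's longest axis, pick pairs separately, and apply no helical symmetry. The precedent is slim and some such variants still stack, so screen beside matched wild-type grids and trace only if filaments appear.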